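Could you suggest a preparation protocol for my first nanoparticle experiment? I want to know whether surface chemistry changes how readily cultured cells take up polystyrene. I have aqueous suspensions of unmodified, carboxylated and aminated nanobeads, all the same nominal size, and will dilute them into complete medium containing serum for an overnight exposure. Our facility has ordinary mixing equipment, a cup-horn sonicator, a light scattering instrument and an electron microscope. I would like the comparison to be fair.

Most people would sonicate all three identically, but a setting that suits unmodified and carboxylated beads can make aminated ones clump in complete medium. You could then mistake an effect of clumping for an effect of chemistry. Aim for equally good dispersions, even if the handling differs.

First, size the stocks in water. A polydispersity index under roughly 0.08 means there is little to break apart.

Next comes the step that matters most. Dilute each into your medium, divide it, and sonicate one portion while only vortexing the other. Measure both straight away, along with bead-free medium. Drop sonication wherever it alone produces broader or larger peaks. Should both portions look poor, revisit the stock, concentration and medium.

Keep the mildest handling that repeatedly yields a main peak near the expected diameter and an index of about 0.2 or below. For aminated beads, try vortexing first. Verify by electron microscopy that single beads predominate.

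Make the aminated suspension immediately before dosing, and size an incubated sample the next morning, since slow clumping may affect your endpoint.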